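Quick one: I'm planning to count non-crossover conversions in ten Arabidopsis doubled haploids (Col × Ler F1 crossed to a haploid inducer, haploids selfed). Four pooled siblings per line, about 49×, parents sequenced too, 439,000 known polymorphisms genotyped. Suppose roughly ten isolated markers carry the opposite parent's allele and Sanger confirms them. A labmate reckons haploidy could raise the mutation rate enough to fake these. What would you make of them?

A converted allele starts in one F1 meiotic product, passes into a haploid plant and becomes homozygous in its selfed offspring. All four pooled siblings should therefore carry it, and at about 49× it should appear in nearly every read. Pooling loses essentially nothing, although tracts that cover no marker remain invisible.

A new mutation could enter along the same route, but it must hit a known marker and produce exactly the other parent's base. At roughly 7 × 10⁻⁹ substitutions per site per generation, 439,000 markers in ten lines give about 0.03 hits, of which roughly 0.01 would match. Allowing for an extra generation and a bias towards transitions raises this only to a few hundredths. Explaining ten calls would require a rate several hundred to a thousand times normal. Haploidy exposes recessive mutations, but offers no reason for such an increase, which would also leave hundreds of new variants elsewhere in each genome. Mutations arising in individual siblings would occupy only a fraction of the pool.

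At the sequencing step, reads from a duplicated or relocated sequence could be assigned to the wrong marker, and Sanger primers could amplify that same copy. This is a more credible source of an occasional false call. However, it tends to produce mixed alleles, abnormal depth or recurrence in several lines, and the parental data help expose it. Clean homozygous calls, confirmed with locus-specific primers and unique to one line, are unlikely to arise this way.

The roughly ten confirmed markers are best read as genuine non-crossover conversions, provided they lie within otherwise continuous parental blocks away from crossovers. That is about one detectable event per line, each representing one of four meiotic products. It is a minimum for the total number of conversions, and haploid mutation is not a credible explanation.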